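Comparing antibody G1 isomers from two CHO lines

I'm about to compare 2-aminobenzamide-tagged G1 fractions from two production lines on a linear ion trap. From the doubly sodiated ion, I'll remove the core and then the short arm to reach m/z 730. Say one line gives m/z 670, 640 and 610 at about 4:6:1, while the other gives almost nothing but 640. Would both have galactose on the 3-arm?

No. A 4:6:1 pattern is what the 6-arm isomer gives when its 3-arm is removed last, so a leading m/z 640 need not mean 1→3 or a mixture. For 1→3, require that peak to be at least five times both 670 and 610.

Rerun both fractions, taking off the short arm first and the core last. If your first sample changes to about 5:3.5:1, assign its galactose to the 6-arm. If the second keeps its fivefold lead in both orders, assign that one to the 3-arm.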